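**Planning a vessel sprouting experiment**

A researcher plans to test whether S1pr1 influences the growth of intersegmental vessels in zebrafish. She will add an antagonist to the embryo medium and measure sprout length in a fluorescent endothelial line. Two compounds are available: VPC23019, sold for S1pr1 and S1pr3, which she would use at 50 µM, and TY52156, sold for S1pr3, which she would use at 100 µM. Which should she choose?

She should start with 100 µM TY52156, titrate downward, and check the result genetically. The mammalian labels favor the other bottle, but they can mislead in zebrafish embryos at these concentrations. When S1pr1, S1pr2, S1pr3a or S1pr5a is overexpressed, TY52156 rescues the S1pr1 phenotype alone. VPC23019 appears to rescue every one, making it better suited to broad blockade.

This behavior remains unexplained and does not guarantee selectivity at other doses or in growing trunk vessels. An action of TY52156 on S1pr3b has not been excluded either.

The deciding experiment compares sprouts in control and verified s1pr1 knockout embryos given vehicle or 100, 30, 10 or 1 µM drug. Effects beyond those of the knockout suggest additional targets or incomplete editing. A defect seen only with the knockout calls for fresh stock or injection, and then another compound. If treatment resembles the knockout and leaves knockout embryos unchanged, she should name S1pr1 and proceed at the lowest effective dose.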